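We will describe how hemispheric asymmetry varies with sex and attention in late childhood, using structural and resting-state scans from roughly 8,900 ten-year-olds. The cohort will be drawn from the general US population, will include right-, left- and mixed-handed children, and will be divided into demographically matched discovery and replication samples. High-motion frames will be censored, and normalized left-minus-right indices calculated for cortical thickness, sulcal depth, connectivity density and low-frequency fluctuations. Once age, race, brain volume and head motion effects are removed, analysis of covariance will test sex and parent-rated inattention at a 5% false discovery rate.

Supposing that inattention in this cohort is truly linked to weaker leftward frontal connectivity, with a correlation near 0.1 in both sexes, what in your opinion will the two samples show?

A normalized left-minus-right index compares each child's hemispheres with one another, so influences that scale both sides equally largely cancel. Censoring frames and adjusting for motion further protect the comparison, which matters because inattentive children tend to move more. Detection then depends mainly on effect size and numbers. With about 4,450 children per sample, the standard error of a correlation is roughly 0.015, putting a true value of 0.1 between six and seven standard errors from zero.

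Pooling handedness groups deserves a thought, since non-right-handers are somewhat less lateralized on average and slightly more often male or inattentive. To distort the result, however, handedness would have to be substantially related to both inattention and frontal asymmetry. Its contribution is approximately the product of those two correlations. Allowing, as rough and fairly generous figures, 0.1 with inattention and 0.15 with asymmetry gives 0.015, no larger than the sampling error. That could neither erase the supposed association nor produce one of its size, so including all children is reasonable for describing the general population.

I therefore expect both samples to show weaker leftward frontal connectivity in more inattentive children. If the correlation of 0.1 applies to the index as measured, each estimate will probably fall between about 0.07 and 0.13, with a typical p-value far below one in a million. It should comfortably survive false discovery rate correction in discovery and again in replication, although the exact borders of the significant area may differ.

Boys and girls should have similar slopes, with no reproducible sex-by-inattention interaction, even if their average asymmetry or inattention scores differ. The association will explain about 1% of the variance, making it a dependable population finding with little power to identify an individual inattentive child.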